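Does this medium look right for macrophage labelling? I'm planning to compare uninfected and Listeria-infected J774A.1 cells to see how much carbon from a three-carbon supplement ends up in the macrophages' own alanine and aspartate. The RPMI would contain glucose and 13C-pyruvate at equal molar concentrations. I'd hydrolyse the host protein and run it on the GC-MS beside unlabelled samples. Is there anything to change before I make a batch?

Your medium is fine as it stands. What settles it is that you are tracing pyruvate into host amino acids. J774A.1 cells incorporate pyruvate carbon well with an equimolar amount of glucose alongside it.

There is a similar-looking experiment that does need a different medium. When Listeria-infected J774A.1 cells receive labelled glycerol, as little as 2.5 mM glucose leaves the amino acids of host and bacterium blank, which invites the false conclusion that the bacteria cannot use glycerol. Someone asking that question should change to glucose-free medium with 20 mM labelled glycerol just before infection, watch viability, collect after six hours and describe the outcome as applying to glucose-deprived cells.

You have no such obstacle to get around. Taking glucose away would put your macrophages' health at risk and turn your comparison into one between two sets of deprived cells, which isn't what you set out to measure.

Use the same medium for infected and uninfected cultures, and use your unlabelled samples to correct for natural 13C. Go ahead and make the batch with the glucose in.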